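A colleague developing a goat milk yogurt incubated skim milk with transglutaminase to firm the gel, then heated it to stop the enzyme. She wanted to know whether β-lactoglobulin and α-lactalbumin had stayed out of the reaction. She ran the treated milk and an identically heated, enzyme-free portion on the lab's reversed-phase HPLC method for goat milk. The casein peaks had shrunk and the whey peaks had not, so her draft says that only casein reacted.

The draft goes further than her data allow. Cross-linked protein is still in the sample, and some probably elutes under the whey peaks, which can hold steady or grow while whey monomers disappear. Casein is so abundant that a small share of its products could cover a real loss. Validation on ordinary goat milk never tested this.

The most important addition is a separation based on another principle. She should prepare milk at 0, 1, 2 and 3 U/g protein, all incubated and inactivated alike, plus an unheated sample to reveal heat effects. These go on a non-reducing 4–20% SDS-PAGE gel beside milk protein standards. Whey monomer bands that fade with dose indicate modification regardless of the chromatogram. Stating a percentage requires calibrated densitometry.

She should also divide each whey peak area by its heated control area. A ratio exceeding one by more than repeatability signals interference, while a ratio near one settles nothing.

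The size of the bias in goat milk is uncertain. Until she has the gel, her draft should give the areas and call preservation unconfirmed.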